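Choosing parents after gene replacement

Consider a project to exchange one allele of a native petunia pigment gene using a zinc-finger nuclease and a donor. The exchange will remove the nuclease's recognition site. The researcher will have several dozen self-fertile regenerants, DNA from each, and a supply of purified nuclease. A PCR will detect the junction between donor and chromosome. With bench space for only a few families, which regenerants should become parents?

A correct junction and a half-cleavable target suggest a heterozygote, but do not guarantee one. At an artificial barley target cut by I-SceI and sharing the donor's promoter, most such plants transmit no replacement, and cleavage-resistant plants make better parents. The same preference is worth trying in petunia, with the progeny serving as the check.

First exclude primers that bind unintended parts of the construct. Amplify both target alleles, digest with the nuclease beside a parental sample that cleaves fully, and identify junction-positive plants whose product stays largely intact. Self several of these and several half-cleaved plants. Including both matters especially when the donor cannot form the junction by itself.

In each family, about twelve seedlings can be screened for those lacking the original allele and giving only donor-derived product. Verify both ends by blotting and long-range PCR, since inherited replacements can be rearranged.

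Equal transmission would justify the customary choice of half-cleaved plants. Until the families show that, allocate space to resistant plants first and half-cleaved plants second.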